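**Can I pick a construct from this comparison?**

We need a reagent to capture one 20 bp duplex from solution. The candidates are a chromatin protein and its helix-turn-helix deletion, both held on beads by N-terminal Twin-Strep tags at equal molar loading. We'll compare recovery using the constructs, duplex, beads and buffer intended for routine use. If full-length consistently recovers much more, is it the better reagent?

**Best answer**

Most people would ask whether one resin simply holds more protein, but your loading is matched.

The subtler issue is combining an attachment with a deletion, since one change can magnify the other's cost. The same tag can leave an intact protein functional while handicapping its truncation, probably by obstructing a remaining DNA contact. Anyone claiming that the native domain is required would need untagged or retagged proteins and several DNA lengths, as either can overturn the ranking.

That error arises only when the fusion represents something else. Yours are the finished reagents, tested on their actual target, so any tag interference is part of their performance. Run the comparison as planned, and if the full-length fusion recovers more, use it.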